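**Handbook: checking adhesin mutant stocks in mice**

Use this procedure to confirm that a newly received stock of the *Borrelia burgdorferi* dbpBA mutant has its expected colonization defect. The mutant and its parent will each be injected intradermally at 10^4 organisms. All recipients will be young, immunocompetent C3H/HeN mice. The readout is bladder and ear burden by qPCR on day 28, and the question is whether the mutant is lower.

1. Check the host. An extra, lower dose is needed when equal burdens in SCID mice might be read as immune evasion, since informal evidence suggests that 10^4 organisms can hide this mutant's defect there. These recipients have normal immunity, so that concern doesn't apply.
2. Inject both strains at 10^4, because this dose separates them clearly in normal mice.
3. Confirm that the parent infected reliably, so that the comparison is meaningful.
4. Compare day 28 burdens, and accept the stock's phenotype if the mutant is far lower in both tissues.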